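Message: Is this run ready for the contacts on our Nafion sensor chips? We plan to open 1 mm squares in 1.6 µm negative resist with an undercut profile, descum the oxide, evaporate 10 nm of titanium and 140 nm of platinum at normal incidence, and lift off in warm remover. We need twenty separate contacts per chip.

Reply: Metal fences from coated sidewalls are the common concern, and your undercut takes care of those. The other thing to weigh is a mask only about ten times taller than the finished layer. That ratio can mislead when material is delivered in solvent, because the much deeper liquid probably covers the mask until it sets in one piece. Spun Nafion of this thickness represents roughly 50 µm of dispersion, and is best tried with 15–20 µm resist.

Your metals condense directly from vapour, so they never stand deeper than their final 150 nm. A tenfold margin is ample for directional evaporation. Keep the 1.6 µm resist and run the process as written.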